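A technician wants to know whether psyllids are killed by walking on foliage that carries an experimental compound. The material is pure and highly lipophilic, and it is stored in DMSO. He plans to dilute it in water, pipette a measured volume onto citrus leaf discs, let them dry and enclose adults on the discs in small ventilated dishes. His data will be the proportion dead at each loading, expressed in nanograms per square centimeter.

Both the leaf and the insect are coated in wax, and nothing in this mixture helps water wet wax. To see why that matters, let a volume V at concentration c cover an area A. The nominal loading is L = cV/A. An insect absorbs an amount kL, where k summarizes spreading, pickup and penetration.

If half the insects die at an internal dose D, the measured median lethal loading is D/k. A small k therefore looks exactly like a weak compound, however well the stock dissolved. Increasing L leaves that ambiguity unresolved. Adding surfactant at fixed L tests it directly, and can reveal activity at loadings far below those that otherwise fail. The procedure follows from this.

1. Prepare water containing 0.01% (v/v) Tween-80 by diluting a 1% aqueous stock hundredfold. Do this before trying heavier deposits or another solvent.
2. Dilute the DMSO stocks into it, keeping DMSO at about 0.1% throughout, so that the vehicle cannot change k between doses. Controls receive the same Tween and DMSO.
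3. Choose c = LA/V. For example, 20 ng/cm² on 5 cm² in 50 µL requires 2 ng/µL.
4. Dry the deposits and confine the insects to the treated surface.
5. Record intoxication and death separately at 24, 48 and 72 hours, since residues may need two days to kill.
6. Check that vehicle mortality is below 10%. If C is the control proportion dead and M is the proportion killed by the compound, treated survival is 1 − T = (1 − C)(1 − M). Hence M = (T − C)/(1 − C).
7. Run matched loadings without Tween, with their own control. Activity only with Tween identifies formulation as the limit. If neither works, try other adjuvants, solvents or higher loadings.

Report the vehicle with every estimate. Improved spreading and uptake is an inferred mechanism, and the evidence covers few compounds, so rely on step 7 to confirm the benefit.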